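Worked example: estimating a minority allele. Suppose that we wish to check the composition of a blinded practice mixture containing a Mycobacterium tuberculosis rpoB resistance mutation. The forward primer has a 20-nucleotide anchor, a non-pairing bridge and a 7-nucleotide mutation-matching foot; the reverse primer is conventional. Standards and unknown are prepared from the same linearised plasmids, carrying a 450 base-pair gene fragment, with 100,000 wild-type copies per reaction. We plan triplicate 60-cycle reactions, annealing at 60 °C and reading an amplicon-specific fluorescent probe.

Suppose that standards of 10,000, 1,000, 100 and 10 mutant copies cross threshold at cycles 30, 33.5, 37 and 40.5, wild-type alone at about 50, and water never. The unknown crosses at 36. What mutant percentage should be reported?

The standards are spaced by 3.5 cycles per tenfold dilution, corresponding to an apparent efficiency of about 93%. They cross later than a conventional assay would because the short foot primes inefficiently on the original template, but that delay is shared by the unknown. Its crossing at cycle 36 lies between the 1,000-copy and 100-copy standards, so no extrapolation is needed.

One possible concern is that priming on the abundant wild type inflates the estimate. Wild type alone crosses 14 cycles after the unknown, equivalent to roughly 10,000-fold less signal, or about 0.02 mutant copies. It would need to be hundreds of times stronger to matter. The unchanged spacing down to ten copies also shows that background is not flattening the curve.

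Another concern is that a small plasmid offers fewer off-target sites than a whole genome, and so could flatter the assay's sensitivity and selectivity. That would be relevant when transferring the calibration to genomic DNA or clinical extracts. Here, however, standards and unknown contain the same linearised plasmids and the same wild-type load. A twofold error would require a shift of about one cycle affecting only the unknown, and template complexity provides no such difference.

Interpolation gives log₁₀(copies) = 3 − (36 − 33.5)/3.5 = 2.29, or about 190 mutant copies per reaction. The mutant fraction is therefore 190/(100,000 + 190), and the result should be reported as approximately 0.19%, reasonably rounded to 0.2%, or about one mutant copy in 500. As a rough guide to precision, an uncertainty of 0.3 cycle would correspond to 0.16–0.23%.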